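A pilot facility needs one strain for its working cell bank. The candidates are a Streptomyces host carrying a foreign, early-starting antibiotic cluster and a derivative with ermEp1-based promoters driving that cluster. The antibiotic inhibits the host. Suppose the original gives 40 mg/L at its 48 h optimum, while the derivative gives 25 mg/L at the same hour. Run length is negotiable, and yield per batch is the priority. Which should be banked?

Titre accumulates, so at harvest time T it equals r × (T − s), where s is onset and r is the average net production rate since then. One titre cannot determine both, or reveal when accumulation ends. Therefore, 40 versus 25 does not order the maxima.

Such promoter replacements can delay and prolong production, as known from a few pamamycin-producing clones. Check your pair by sampling matched triplicates every 12 h to 96 h, plus 18 h, continuing while titres rise. Bank whichever yields more at its own best harvest.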